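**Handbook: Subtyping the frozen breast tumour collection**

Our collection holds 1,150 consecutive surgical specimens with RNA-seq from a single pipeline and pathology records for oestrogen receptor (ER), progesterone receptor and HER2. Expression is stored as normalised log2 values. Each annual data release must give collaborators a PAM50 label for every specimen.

1. Classify everything against gene medians from 100 random specimens, 60 ER-positive. This is only a draft, since near ties between centroids leave even much larger draws disagreeing on about 5% of labels.
2. Compute gene means per draft subtype over all 1,150 specimens, so the draw matters less.
3. Average these means equally, so Luminal A cannot dominate. Skip Normal-like if sparse, because its mean is unreliable.
4. Subtract the result from the stored values and reclassify, which should cut disagreement to about 1%.
5. Compare ten independently started runs to confirm this.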